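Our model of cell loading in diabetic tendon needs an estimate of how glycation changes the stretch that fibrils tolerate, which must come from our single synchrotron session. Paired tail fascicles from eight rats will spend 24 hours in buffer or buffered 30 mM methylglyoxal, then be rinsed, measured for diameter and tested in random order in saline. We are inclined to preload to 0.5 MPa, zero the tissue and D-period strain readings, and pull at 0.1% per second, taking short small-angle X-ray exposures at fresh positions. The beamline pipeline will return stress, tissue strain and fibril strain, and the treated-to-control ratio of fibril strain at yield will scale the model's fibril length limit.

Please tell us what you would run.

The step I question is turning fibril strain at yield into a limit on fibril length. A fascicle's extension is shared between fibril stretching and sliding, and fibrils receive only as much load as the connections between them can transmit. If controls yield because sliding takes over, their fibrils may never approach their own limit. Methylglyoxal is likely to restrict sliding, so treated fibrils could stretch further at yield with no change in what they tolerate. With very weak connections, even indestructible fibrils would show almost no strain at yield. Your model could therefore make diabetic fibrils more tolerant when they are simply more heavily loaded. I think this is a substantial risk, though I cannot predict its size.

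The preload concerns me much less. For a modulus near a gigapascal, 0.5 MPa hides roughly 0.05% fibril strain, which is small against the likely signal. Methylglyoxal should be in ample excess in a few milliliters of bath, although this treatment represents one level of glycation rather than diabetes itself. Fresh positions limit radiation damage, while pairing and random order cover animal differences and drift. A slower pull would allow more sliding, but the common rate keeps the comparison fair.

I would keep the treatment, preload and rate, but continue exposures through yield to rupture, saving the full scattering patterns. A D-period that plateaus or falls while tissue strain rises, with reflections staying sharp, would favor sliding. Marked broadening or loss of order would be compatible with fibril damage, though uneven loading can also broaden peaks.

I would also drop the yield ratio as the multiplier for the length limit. Before choosing a replacement, I need to ask whether zero strain means the same length in both groups. Each fascicle is zeroed after treatment, and a reagent that crosslinks collagen could change its starting D-period. I cannot predict the size or direction, but a small shift would matter. Suppose controls start at 67 nm and treated fibrils at 66 nm, and both yield at 69 nm. Their strains would be about 3.0% and 4.5%, suggesting half again as much stretch although they reach an identical period. Subtracting the starting value keeps that offset, and pairing cannot remove it.

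I would therefore retain the calibrated D-period in nanometers for every frame, compare the preload values within each rat, and plot stress against absolute D. Report the treatment's effect on the starting period and the yield period separately, each with a confidence interval. Give the model both lengths, treating the yield period as a lower bound on the limit wherever the patterns suggest sliding.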